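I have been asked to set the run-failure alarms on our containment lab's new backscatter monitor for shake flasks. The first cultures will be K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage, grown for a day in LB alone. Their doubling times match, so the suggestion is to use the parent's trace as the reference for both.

I should record the lysogen's own 24-hour trace first, calibrated to OD. It may follow the parent and then crash in early stationary phase to roughly 10-30% of the parent's endpoint, apparently through spontaneous prophage induction. A shared alarm would call that failure. Evidence is limited, aeration may matter, and other Stx2a phages such as 933W can stay quiet. Before blaming metabolism in any medium, I will compare phage-to-chromosome qPCR ratios in the exponential starter and final whole culture. A large rise with falling density supports induction.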